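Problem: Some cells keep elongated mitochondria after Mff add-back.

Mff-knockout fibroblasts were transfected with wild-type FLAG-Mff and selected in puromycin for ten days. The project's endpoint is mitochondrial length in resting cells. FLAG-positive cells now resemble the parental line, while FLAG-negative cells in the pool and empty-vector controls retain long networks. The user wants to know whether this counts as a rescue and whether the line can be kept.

The endpoint here is mitochondrial length, so only fission needs rescuing. Stable wild-type Mff can mislead when the endpoint is IFN-β induction, because excessive phosphorylation at its AMPK site inhibits MAVS signaling. Phosphorylated Mff still drives fission, so this experiment needs neither transient expression nor an S146A construct. Keep the line and read the shortening as rescue. The elongated cells most likely survived selection without expressing Mff. Measure length blind in FLAG-positive, parental and empty-vector cells across independent cultures, and subclone if you need a uniform population.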